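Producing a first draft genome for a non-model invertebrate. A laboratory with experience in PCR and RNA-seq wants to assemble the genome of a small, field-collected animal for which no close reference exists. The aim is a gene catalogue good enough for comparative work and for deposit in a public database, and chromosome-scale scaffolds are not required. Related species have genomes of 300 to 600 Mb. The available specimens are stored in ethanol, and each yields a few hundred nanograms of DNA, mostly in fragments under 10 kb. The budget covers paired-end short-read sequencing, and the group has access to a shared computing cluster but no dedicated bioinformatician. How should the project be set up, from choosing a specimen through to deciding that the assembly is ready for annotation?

Build the assembly from one individual, because pooling adds variation that fragments it. Choose the best preserved specimen, photograph it, keep a voucher and confirm its identity by COI barcoding. Remove the gut if possible, extract with a low-input kit and quantify by Qubit. Fragments under 10 kb are fine for short reads.

Order one library with 350 to 500 bp inserts, PCR-free if the facility accepts your yield, or otherwise minimally amplified. About 40 to 50 Gb of paired 150 bp reads gives over 60-fold coverage.

Trim with fastp, then estimate genome size and heterozygosity from 21-mer counts with GenomeScope. Assemble with SPAdes, requesting roughly 250 to 500 GB of memory, or use MEGAHIT if memory is limited. Above about 1% heterozygosity, also try Platanus or remove redundant haplotypes with Redundans. Compare several k-mer settings, since one small change can shatter such an assembly, adding redundant fragments while losing real sequence. Distrust any that shrinks sharply between 200 bp and 1 kb length cutoffs, as filtering only hides the failure. In your chosen assembly, screen contaminants with BlobToolKit and NCBI FCS, separate the mitochondrial genome and discard contigs under 500 bp.

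Reasonable targets for annotation are BUSCO completeness near 90%, duplication below 5%, over 95% of uncontaminated reads mapping back and an N50 above typical gene length, ideally 20 kb or more. Also compare mapped depth and heterozygous SNPs per base with the GenomeScope estimates, overall and in key gene families. Low values for both suggest separately assembled alleles, and high values suggest collapsed copies. Collapsed repeats may leave the assembly smaller than predicted. If many genes remain fragmented, try scaffolding with transcripts, since extra depth rarely helps.

Register the BioProject and BioSample early, and collect fresh animals into RNAlater if you can, because RNA-seq greatly improves annotation.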